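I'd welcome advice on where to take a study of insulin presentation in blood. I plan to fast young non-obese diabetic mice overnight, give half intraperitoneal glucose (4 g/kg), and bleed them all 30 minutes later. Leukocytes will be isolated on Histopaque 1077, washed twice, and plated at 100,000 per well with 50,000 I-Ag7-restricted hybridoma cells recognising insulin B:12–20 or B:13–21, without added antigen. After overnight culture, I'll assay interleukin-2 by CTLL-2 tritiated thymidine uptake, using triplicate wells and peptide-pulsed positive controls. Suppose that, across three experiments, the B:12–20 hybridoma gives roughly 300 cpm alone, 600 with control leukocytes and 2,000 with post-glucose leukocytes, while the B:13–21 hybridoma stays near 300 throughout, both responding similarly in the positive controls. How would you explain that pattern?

Thymidine uptake reports CTLL-2 proliferation, so leukocyte cytokines or nonspecific hybridoma activation after a hypertonic glucose injection could raise counts without insulin recognition. However, such an effect would need to add about 1,400 cpm to one hybridoma's wells and nothing to the other's. The B:13–21 wells contain the same leukocytes and similarly responsive cells, yet remain at baseline. Without specific antigen, both sets should rise together or stay flat, making this explanation unlikely.

The selectivity fits how the two registers are generated. B:12–20 binds I-Ag7 weakly and is edited out by H2-DM during processing of intact insulin, but free peptides can load at the surface or in early endosomes. Processing intact insulin favours B:13–21, although a brief exposure to circulating hormone probably supplies too little for detection.

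The likeliest explanation is that glucose makes beta cells release preformed B-chain fragments alongside insulin, and these load onto blood leukocytes in the B:12–20 register. Basal release would explain the 600 cpm, with glucose raising the signal above hybridoma background roughly sixfold. Useful next steps are I-Ag7 blockade to confirm restriction, sorting leukocytes to identify the presenting cells, and injecting intact insulin, which should not reproduce the rise.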